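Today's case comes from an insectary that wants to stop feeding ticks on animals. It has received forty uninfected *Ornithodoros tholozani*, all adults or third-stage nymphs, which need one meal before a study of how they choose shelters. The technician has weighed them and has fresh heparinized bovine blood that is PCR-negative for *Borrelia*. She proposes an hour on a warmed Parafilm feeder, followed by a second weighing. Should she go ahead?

A hasty verdict would reject her feeder because of the species name, and that would confuse one life stage with the whole animal. The trouble with membranes arises in *O. tholozani* larvae, which appear too small to attach and feed through them. Those are immersed overnight, five to 100 µL of heparinized bovine blood at 35°C, when they are 14–32 days old, and then washed, dried and housed singly.

But look at what she received. Adults and third-stage nymphs can feed through Parafilm, so her plan is right.

She should coat the side facing the ticks with lipids extracted from acaricide-free dog hair in 2:1 chloroform and methanol, and let the solvent evaporate completely. It is sensible to keep to one hair donor. She then places five ticks of the same stage over 1.5 mL of blood at 37°C and gives them an hour, which covers the length of a natural meal. Afterwards she weighs them, records which have engorged, and returns them to darkness at 25°C and 80% relative humidity.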